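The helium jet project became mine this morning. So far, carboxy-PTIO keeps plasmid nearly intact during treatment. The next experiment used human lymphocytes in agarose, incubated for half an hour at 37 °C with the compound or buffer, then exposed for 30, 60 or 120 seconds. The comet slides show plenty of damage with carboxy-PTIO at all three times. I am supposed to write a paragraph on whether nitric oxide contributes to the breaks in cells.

What I lack is a slide that received carboxy-PTIO and no plasma. This compound can cause something like 60% visually scored damage in lymphocytes by itself, a level that exposure then leaves unchanged. Any protection could be buried under that. The plasmid would never have warned me, having no metabolism, membranes or nucleases. In some other cells and assays the compound seems harmless, so I have to test ours.

I will repeat the same embedding, dose and warm incubation with the jet off, alongside solvent, buffer and a positive control. If the score exceeds buffer beyond replicate scatter, I will cut the dose or time and recheck plasmid protection. Failing that, I will change scavenger.

Then I need three independent time courses that include zero and stay below saturation. A high, flat curve points to the reagent, while a normal start with a gentler climb shows protection, which I would confirm with an unrelated scavenger. Only tracking the vehicle from zero means no protection.

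For now, my paragraph will call nitric oxide's cellular role undetermined, with reagent damage a possible confounder.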